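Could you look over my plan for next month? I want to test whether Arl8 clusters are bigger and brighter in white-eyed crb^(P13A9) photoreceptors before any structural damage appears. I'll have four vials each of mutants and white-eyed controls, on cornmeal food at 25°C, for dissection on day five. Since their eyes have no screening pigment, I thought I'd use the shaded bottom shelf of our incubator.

Move the vials to where a meter reads 2,100–2,500 lux, and set 12 hours of light followed by 12 of total darkness. Your mutant shows larger, brighter clusters on this schedule without obvious rhabdomere loss, although some other mutants would be damaged.

Shading may give you a false negative. The change requires light, and anecdotally even the normal Arl8 alignment in controls is reliable only with bright days. Don't leave the lamps on overnight, because controls then form clusters too.

On day five, dissect about six hours after lights-on, confirm intact rhabdomeres, and normalize size and intensity to parallel controls.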